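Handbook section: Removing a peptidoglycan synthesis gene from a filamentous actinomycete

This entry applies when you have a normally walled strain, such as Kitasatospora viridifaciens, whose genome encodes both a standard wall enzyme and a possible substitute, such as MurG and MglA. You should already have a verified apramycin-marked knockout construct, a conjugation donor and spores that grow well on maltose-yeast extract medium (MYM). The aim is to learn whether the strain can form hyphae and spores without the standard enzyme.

Select on high-sucrose L-phase medium (LPMA), and use MYM only once the deletion is confirmed. Avoiding sucrose seems sensible because it induces wall-deficient cells. However, a K. viridifaciens murG mutant can be unrecoverable on MYM even though it grows normally there once established, so a dispensable gene looks essential.

1. Prepare LPMA with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. After autoclaving, add magnesium chloride to 25 mM and horse serum to 5%.
2. Plate the conjugation on LPMA at 30°C. After about 20 hours, overlay with apramycin at 50 µg/mL, plus nalidixic acid to remove the donor. If mating is poor, mate on standard agar and transfer to LPMA for selection.
3. Select on MYM in parallel, ideally including a dispensable gene deletion, to separate medium effects from failed delivery. Allow a week, and keep plates for two.
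4. Restreak and screen for marker-resistant, backbone-sensitive colonies entirely on LPMA. This matters most, because the gene is only lost at the second crossover.
5. Confirm by sensitive PCR that no intact copy remains, since cells with multiple chromosomes can be resistant and still carry it.
6. Move confirmed mutants promptly to MYM, because prolonged osmotic stress can select variants that multiply without walls. Check for hyphae, and compare independent mutants with the parent after about seven days.
7. Test low doses of penicillin and ampicillin, with tetracycline as a control, because a normal appearance can hide sensitivity to wall-targeting drugs.

Walled growth still requires a functional substitute enzyme. The evidence is qualitative, covers one gene in one species and leaves the mechanism and possible suppressors unresolved. Treat the timings and mating details as starting points, and let your parallel plates show whether the medium matters.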